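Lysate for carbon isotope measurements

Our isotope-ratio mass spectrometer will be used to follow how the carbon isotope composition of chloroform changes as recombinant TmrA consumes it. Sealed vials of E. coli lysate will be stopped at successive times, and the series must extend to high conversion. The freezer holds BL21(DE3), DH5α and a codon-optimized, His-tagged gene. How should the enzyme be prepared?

1. Clone the gene into pTrcHisA and use DH5α for expression. High conversion calls for active lysate, and the habitual choice, BL21(DE3), gives only about a fifth as much product from the same plasmids. Switching to T7 expression with an arabinose-driven uptake helper in BL21(DE3) does not close the gap.
2. Introduce pRSFDuet-BtuCEDFB as well. It is tempting to leave out a T7-driven B12 uptake plasmid when the host has no T7 polymerase, but doing so costs about half of TmrA's cobalt, iron and activity.
3. Grow the cells with aeration at 37 °C in Terrific Broth. Include ampicillin and kanamycin at 50 µg/mL each to retain both plasmids.
4. When OD600 reaches 0.4–0.6, add hydroxocobalamin to 1 µM. TmrA requires cobalamin, which E. coli cannot make from scratch.
5. When OD600 reaches 0.8–1.0, chill and seal the culture, then pass nitrogen through it for an hour. The enzyme is oxygen-sensitive, so all subsequent handling must be anoxic.
6. Add cysteine and ammonium ferric citrate as sulfur and iron sources for the two [4Fe-4S] clusters. Induce with 1 mM IPTG and shake at 15 °C for 12 hours.
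7. Weigh the pellet and lyse it in 50 mM Tris-HCl (pH 7.5), 150 mM NaCl, 5% glycerol and 0.1% Triton X-100, at 10 mL per gram. A fixed ratio keeps batches comparable. Spin out the debris.
8. Assemble 2 mL reactions containing 500 µL of lysate, 50 mM Tris-HCl, 2 mM titanium(III) citrate, 2 mM methyl viologen and 1 mM chloroform. Leave no headspace, because chloroform is volatile, and include enzyme-free vials to reveal physical losses.
9. Incubate at room temperature and measure dichloromethane in one early vial and one overnight vial. If neither contains any, attend to oxygen exclusion and the reductant, as turnover requires reducing conditions. Otherwise, use the two readings to space the stopping times for the isotope series.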